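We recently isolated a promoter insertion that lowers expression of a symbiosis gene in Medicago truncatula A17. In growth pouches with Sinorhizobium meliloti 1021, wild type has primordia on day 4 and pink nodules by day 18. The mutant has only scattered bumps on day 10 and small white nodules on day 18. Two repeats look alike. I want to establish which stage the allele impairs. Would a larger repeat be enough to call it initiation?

Spend those plants on a second strain. Because 1021 serves A17 relatively poorly, it can magnify a weak allele's early lag and conceal later faults, even with normal-looking controls. More pouches would reproduce that distortion.

The essential experiment puts both genotypes with 1021 and with S. medicae WSM419, side by side at identical cell densities. Use lacZ- or GUS-marked bacteria and inspect curling and infection threads around day 3, since timely primordia can accompany faulty threads. Keep separate totals for primordia, white nodules and pink nodules at roughly 4, 10 and 18 days. Measure the mutant's shortfall against wild type for each strain, then test whether the shortfalls differ.

For later functions, assay acetylene reduction at three weeks, section pink WSM419 nodules at four, and weigh dried shoots from potted plants at eight.

Call initiation impaired under your conditions if it lags with both partners, and label anything that shifts as strain-dependent. Evidence for this effect is narrow, so your allele may show little change. Meanwhile, write "primordia were delayed with 1021, a suboptimal partner," and leave the stage open.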